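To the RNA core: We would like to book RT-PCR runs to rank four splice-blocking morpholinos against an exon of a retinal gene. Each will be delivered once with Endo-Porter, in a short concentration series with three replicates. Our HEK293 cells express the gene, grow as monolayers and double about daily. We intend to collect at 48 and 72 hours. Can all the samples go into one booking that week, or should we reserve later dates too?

One booking will do. A brief sampling window is unsafe when the material responds more slowly than the material for which the window was chosen, because working treatments then pass for failures. That is the risk in mature retinal organoids, where skipping from a low dose builds over weeks and calls for longer culture and repeat dosing.

Your gene is retinal, but your cells are a rapidly dividing monolayer, the very setting in which the short schedule is established. Skipping there generally peaks within a week and then fades as growth dilutes the oligo. Collect at 48 and 72 hours, include your control oligo, and send everything together. We will rank the four by percent skipping at matched concentrations.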